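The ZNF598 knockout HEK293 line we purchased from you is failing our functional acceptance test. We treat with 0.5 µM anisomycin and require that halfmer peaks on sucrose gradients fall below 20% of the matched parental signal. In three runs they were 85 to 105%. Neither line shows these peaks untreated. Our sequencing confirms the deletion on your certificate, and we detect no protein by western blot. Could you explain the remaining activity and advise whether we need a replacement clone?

You probably don't need a replacement. Anisomycin can produce halfmers without ZNF598, so a true knockout can fail your test. The confirmed deletion and absent protein support a true knockout here.

A halfmer is an mRNA carrying one or more 80S ribosomes plus an extra 40S subunit. Splitting a stalled ribosome could produce one, but so could an initiation complex stalled or queued in the 5′ untranslated region, although their origin after anisomycin is uncertain. Your consistent 85 to 105% therefore isn't a measure of remaining activity, and we would drop the 20% limit.

Instead, reanalyze your three runs for polysomes, 60S and 80S as fractions of total ribosomal absorbance, keeping halfmers separate and subtracting each line's untreated values. The knockout should lose fewer polysomes and gain less 60S and 80S than parental cells. The size of this difference may vary between cell lines, so confirm the result independently.

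We suggest testing ubiquitination of eS10 (RPS10), a direct ZNF598 substrate. Treat both lines at about 70% confluence with vehicle, 0.5 µM and 2 µM anisomycin for 15 to 30 minutes. Lyse with 10 to 20 mM fresh N-ethylmaleimide to block deubiquitinases, and blot for eS10, looking for a band about 8 kDa above the main one. It should be induced in parental cells and essentially absent in the knockout. If the parental signal is faint, pellet the ribosomes through a sucrose cushion first. Phospho-p38 is a useful control for drug activity, as it should rise in both lines.

For another functional test, use a dual-fluorescence poly(A) stalling reporter alongside its no-stall control. The knockout should show more readthrough, and re-expressing wild-type ZNF598 should reverse that. Keep expression modest, since overexpression can distort the response.

The less likely possibility is a truncated or exon-skipped protein that your antibody misses. This would show up as retained eS10 ubiquitination that disappears with ZNF598 siRNA, and an antibody to a different region would help confirm it. In that case a replacement clone would be warranted, so please send us the blots, traces and lot number. If ubiquitination is lost, you can accept the line and use that as your criterion.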